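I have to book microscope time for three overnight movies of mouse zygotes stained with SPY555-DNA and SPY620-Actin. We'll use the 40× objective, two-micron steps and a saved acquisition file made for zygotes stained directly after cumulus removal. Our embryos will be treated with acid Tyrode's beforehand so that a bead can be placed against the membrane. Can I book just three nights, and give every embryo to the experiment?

This schedule borrows settings from specimens that were prepared another way. Saved settings quietly assume a particular brightness, and any change upstream of staining can break that assumption, even one made for an unrelated purpose.

The file was built around embryos with a zona pellucida, and ours will have none. They'll probably be brighter, so I could lose a night to clipped chromosomes and unnecessary illumination. Clipping can't be repaired in analysis.

I need to budget for a pilot. Removing the zona is reported to increase labeling markedly, even though the dyes are small. The cause is unknown and the gain unmeasured, so simply halving the exposure would be guesswork. I'll book one extra session and reserve several zygotes for the full preparation, including acid, immediate KSOM washes and 1.5 hours of staining. I'll follow them into mitosis, lower each channel until condensed chromosomes and cortex stay comfortably below saturation, and save that as the file for all three nights.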